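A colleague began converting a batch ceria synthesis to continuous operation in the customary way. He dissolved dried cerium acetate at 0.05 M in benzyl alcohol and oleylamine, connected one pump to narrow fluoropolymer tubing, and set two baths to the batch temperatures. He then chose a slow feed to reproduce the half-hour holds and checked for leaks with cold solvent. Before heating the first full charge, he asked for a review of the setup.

Add a water feed ahead of the heaters and allow it to boil in the coils. A cold leak check cannot reveal the main weakness of the present arrangement, which is that the mixture blocks hot tubing when pumped alone. With water present, steam seems to keep the organic droplets moving as crystals grow inside them. The explanation is unproven, but it is good reason to resist adding a back-pressure regulator.

Use an unheated tee to combine 2 mL/min of reaction solution with 1.5 mL/min of water. With a 1 mm bore, provide 3 m each for 120 °C, 180 °C and cooling. Fasten the unrestricted end inside a vented collector, shielded in the fume hood.

The half-hour holds can be dropped. Find the actual transit time with a tracer, and change the coil length if yield calls for it. Production should be around twenty times that of a small batch, with uniform but larger crystals. Collect equal intervals early and late in the run, because freedom from deposits over long periods is not established.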